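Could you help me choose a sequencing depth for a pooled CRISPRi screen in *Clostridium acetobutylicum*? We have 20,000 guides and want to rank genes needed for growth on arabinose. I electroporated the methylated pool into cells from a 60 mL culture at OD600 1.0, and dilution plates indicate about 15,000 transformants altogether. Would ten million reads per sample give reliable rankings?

Guide counts come from descendants of individual transformants, so roughly half your guides are already missing, and deeper sequencing cannot restore them. Rebuild the pool with younger cells, which can transform orders of magnitude better. Harvest 320 mL at OD600 0.2–0.25, wash twice with chilled anaerobic sucrose-phosphate buffer, and resuspend in 1.6 mL. With 10% DMSO, aliquots reportedly keep at −80°C. Success varies among labs, so pilot this beside your current preparation. Aim for about two million independent transformants, or a hundred per guide. Ten million reads would then be reasonable.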